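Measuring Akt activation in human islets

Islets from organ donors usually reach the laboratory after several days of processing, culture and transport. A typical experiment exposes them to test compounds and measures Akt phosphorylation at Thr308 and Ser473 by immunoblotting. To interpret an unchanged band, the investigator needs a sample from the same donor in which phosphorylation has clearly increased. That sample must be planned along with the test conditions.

Insulin or IGF-1 alone may not supply it. Even islets from non-diabetic donors often arrive resistant, partly because chronically active mTOR and S6K1 suppress the IRS proteins linking receptors to PI3K. The control should therefore pair the ligand with an agent that reduces mTOR activity, such as MSDC-0160.

Culture the islets overnight in CMRL-1066 with 10% serum and about 5 mM glucose, then distribute 150 into each 1 mL sample. Apply vehicle, IGF-1 (100 ng/mL), MSDC-0160, or the pair for 90 minutes at 37°C. Try the sensitizer at 10, 20 and 50 µM, retaining the lowest concentration effective at both sites. Wash cold and lyse with phosphatase and protease inhibitors.

Calculate each donor's response as (phospho-Akt/total Akt in the treated sample) ÷ (phospho-Akt/total Akt in vehicle). A successful rescue exceeds vehicle and ligand alone, is accompanied by reduced S6 phosphorylation, and disappears after LY294002 pretreatment.

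Findings vary between laboratories, so confirm the effect locally. Where a short ligand pulse after starvation works consistently, no sensitizer is required.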